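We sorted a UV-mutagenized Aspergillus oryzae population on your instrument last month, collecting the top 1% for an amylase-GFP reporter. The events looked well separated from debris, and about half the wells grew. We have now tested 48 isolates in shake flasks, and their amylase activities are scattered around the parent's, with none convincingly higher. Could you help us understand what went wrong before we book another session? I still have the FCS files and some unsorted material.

My best bet is that the sort picked bigger or further-germinated cells. Total GFP rises with size, so the top 1% is often clumps and long germlings with ordinary expression. Your 50% recovery is reasonable.

- Check size first by overlaying the sorted gate on forward scatter and pulse width in your FCS files. If it sits at the large end, filter through 40 µm mesh, shorten germination, and gate on GFP relative to scatter within a narrow size window.
- Nongenetic noise is next likeliest, as one round rarely beats it. Compare your unsorted material with the unmutagenized reporter parent. If the tails match, plan two or three rounds at 1 to 5%, sporulating between them.
- Multinucleate conidia can mask mutations or give mixed colonies. Sporulate after UV, and purify hits twice from single spores.
- The reporter may not predict secreted amylase. Remeasure GFP in about ten isolates beside the parent. If they are still brighter at matched size, suspect reporter-specific mutations or a secretion limit. If not, the earlier causes fit.

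Next session, bring the reporter parent and a GFP-negative strain, and collect a random sample for comparison. Screen a few hundred isolates in deep wells before using flasks. If GFP doesn't track activity, switch to starch plates and rank by halo size relative to colony diameter.

If repeated rounds stay flat, germlings may be too young to show gains that need heavy secretion. You could try protoplasts from mycelium induced for about three days. That is a Trichoderma method and may not transfer, so first check for a bright tail beyond identically treated parent.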